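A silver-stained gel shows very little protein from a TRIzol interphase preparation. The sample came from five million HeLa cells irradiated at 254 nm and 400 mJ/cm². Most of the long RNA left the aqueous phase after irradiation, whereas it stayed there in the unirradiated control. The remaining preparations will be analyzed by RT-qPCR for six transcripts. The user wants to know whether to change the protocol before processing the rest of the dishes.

Keep the UV protocol. Low protein yield matters when the proteins themselves are to be identified from scarce material. UV appears to link only a small share of bound protein, and in that situation 0.1% formaldehyde for 10 minutes recovers much more. Here, however, the readout is RT-qPCR. A few crosslinks are enough to take a whole transcript to the interphase, and the loss of RNA from the aqueous phase indicates that this has happened. A faint protein lane is compatible with good RNA capture.

Process the remaining dishes as follows.

1. Rinse the cells with cold PBS, remove the liquid, and irradiate the uncovered dishes at 254 nm and 400 mJ/cm². Leave a matched dish unirradiated.
2. Lyse each sample in 1 mL TRIzol and set aside a measured portion as input.
3. Add 200 µL chloroform per mL of TRIzol, mix, and centrifuge at 12,000 × g for 15 minutes at 4 °C. Save the aqueous phase as the free RNA fraction.
4. Extract the interphase twice more with fresh TRIzol and chloroform, then precipitate it with methanol.
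5. Digest the pellet and the precipitated input with proteinase K to free the RNA. Do not apply the RNase treatment used for protein recovery, since it would destroy the analyte.
6. Extract again, precipitate RNA from the aqueous phase, and treat all RNA fractions with DNase.
7. Measure the six transcripts using short amplicons, because UV damage and residual peptides can impede reverse transcription. Include controls without reverse transcriptase.
8. Express each interphase signal relative to its own input, correcting for the portions used, and compare it with the unirradiated sample.

Clear enrichment over that control supports protein contact with the transcript. It does not reveal how many proteins were bound or which ones. Reconsider the crosslinker only if the project later turns to discovering those proteins.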